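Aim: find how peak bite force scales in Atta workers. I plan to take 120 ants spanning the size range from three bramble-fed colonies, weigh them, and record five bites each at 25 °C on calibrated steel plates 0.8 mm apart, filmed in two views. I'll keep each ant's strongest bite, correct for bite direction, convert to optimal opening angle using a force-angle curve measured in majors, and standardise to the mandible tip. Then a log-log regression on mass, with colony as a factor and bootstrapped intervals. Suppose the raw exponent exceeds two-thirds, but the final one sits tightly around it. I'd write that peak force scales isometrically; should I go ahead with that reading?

The fall from the raw exponent to the final one comes from the corrections, so the reading depends on whether they are equally valid at every size. Bite direction and lever arm are geometric quantities taken from each ant's own films, and are unlikely to create a large false trend. Diet and temperature are fixed, and colony is in the model. Some ants may never bite maximally, but that alters the slope only if effort varies with size.

The opening angle correction is more exposed. Plates 0.8 mm apart require a modest gape from a major but a very wide one from a worker whose head is roughly a millimetre or two across. Small ants therefore probably bite far from their optimum and receive the largest upward correction. Some flattening is expected, but its amount rests on a curve measured only in majors. If small workers differ in relative muscle fibre length or joint geometry, and retain more force at wide gapes, that curve would inflate their peak forces and could erase real positive allometry.

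The error need not be extreme. As a rough illustration, overcorrecting the smallest ants by 50 percent across a thirtyfold mass range lowers the exponent by about 0.12. Tight intervals offer no protection, because every bootstrap sample inherits the same curve, as do all three colonies. Nor can the existing bites readily test it, since the fixed gap ties opening angle to body size. The raw exponent is no safer, for the same reason.

Isometry may be correct, but the risk that the borrowed curve produced it is substantial enough to hold the claim. First measure force against angle in some small and medium workers, using several plate spacings that bracket their optimum, and recalculate with those curves. If the exponent remains near two-thirds, isometry can be reported with good confidence.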